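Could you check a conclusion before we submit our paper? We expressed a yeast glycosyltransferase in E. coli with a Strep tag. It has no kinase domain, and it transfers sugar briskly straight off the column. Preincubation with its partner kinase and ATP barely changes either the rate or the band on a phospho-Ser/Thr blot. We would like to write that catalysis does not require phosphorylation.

The usual reasoning treats bacterial protein as phosphate-free, but the host can apparently phosphorylate a foreign protein enough to activate it. Lacking a kinase domain offers no protection. Evidence for this is limited, so test your own batch before keeping that sentence.

1. Keep one aliquot exactly as purified.
2. Give a second lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, raising the dose until the blot signal bottoms out. Handle a third identically without phosphatase.
3. Recover the transferase on Strep resin to remove the phosphatase.
4. Rephosphorylate part of the treated material for an hour at 30°C with your kinase, its preferred metal and 0.2 mM ATP. Run an inactive kinase in parallel.
5. Compare phospho-signal per tag signal, and rates at matched protein concentrations.

If the rate survives verified phosphate removal, you can call phosphorylation dispensable in this assay. If signal and rate drop and the kinase restores them, phosphorylation probably supports catalysis. A drop without recovery is ambiguous, because the treatment may have damaged the enzyme.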